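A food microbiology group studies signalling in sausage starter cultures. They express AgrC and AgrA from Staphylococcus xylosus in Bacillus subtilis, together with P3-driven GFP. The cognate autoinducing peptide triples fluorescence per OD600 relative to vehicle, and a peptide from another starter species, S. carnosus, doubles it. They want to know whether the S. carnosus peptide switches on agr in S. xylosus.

**1. Does the doubling answer their question?**

No. Activation is (F_sample − F_vehicle)/(F_cognate − F_vehicle), with F as blank-corrected fluorescence per OD600, so the peptide scores 0.5. In B. subtilis, some peptides that inhibit a receptor in its own species give half or more of the cognate response. Basal AgrA activity can also compress the range, so both the sign and the size may differ in S. xylosus.

**2. Which experiment should come next?**

They should hold the cognate peptide at a nearly saturating dose, titrate in the S. carnosus peptide, and compare with cognate peptide alone. If the signal falls while growth holds steady, the peptide is a partial agonist in this reporter and may be a native inhibitor. If it does not fall, the activator call remains provisional.

**3. What would settle the matter?**

They need an S. xylosus reporter, tested with the peptide both alone and in competition. Most peptides keep their direction between hosts, but evidence on reversals is limited to a few S. aureus and S. epidermidis systems, so this receptor needs its own check.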